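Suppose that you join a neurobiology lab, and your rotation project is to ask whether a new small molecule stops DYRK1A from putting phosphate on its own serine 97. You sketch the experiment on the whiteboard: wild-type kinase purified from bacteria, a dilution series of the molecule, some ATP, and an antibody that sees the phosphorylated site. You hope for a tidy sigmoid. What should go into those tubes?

You need a different kinase preparation, because this reaction happens during folding. Give purified wild type ATP and Ser97 gains essentially nothing, whether you expressed it cold or treated it with phosphatase. You cannot inhibit a reaction that isn't running.

So swap tyrosine 319 for glutamate, and express that mutant for a day at 6 °C. Now ATP does raise phospho-Ser97. Add your molecule first, subtract the no-ATP signal, and divide by the gain with vehicle. Draw your sigmoid from the mutant, then confirm on wild type by dosing cells before induction.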